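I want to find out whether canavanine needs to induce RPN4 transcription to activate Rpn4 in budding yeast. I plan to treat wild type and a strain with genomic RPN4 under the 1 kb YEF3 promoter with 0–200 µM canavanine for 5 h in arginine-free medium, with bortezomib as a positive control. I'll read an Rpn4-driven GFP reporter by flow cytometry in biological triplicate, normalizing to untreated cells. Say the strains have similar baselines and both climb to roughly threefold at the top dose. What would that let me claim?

The obvious reading is that canavanine can activate Rpn4 without inducing its gene. You've removed the native promoter, with its Hsf1, Yap1 and Pdr1/3 inputs, and the reporter still rises as far as in wild type. The similar baselines help, since the matching ratios aren't a product of very different starting levels.

What could undo that is the YEF3 promoter responding to canavanine itself. If it were induced, you'd have swapped one source of extra RPN4 mRNA for another, and the result would say little about whether transcription is needed. To account for your curves, though, it would have to rise substantially with dose, enough to stand in for the native promoter.

Is that plausible? YEF3 encodes a translation elongation factor, and its expression follows growth, along with the rest of the translation machinery. That group of genes is turned down when cells are stressed or growing slowly. So the promoter may not be perfectly constant, but under canavanine I'd expect it to hold steady or fall. A fall would leave less RPN4 mRNA and work against the response. That would have made a weak or absent rise hard to interpret, but it can't create a threefold increase.

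There's also a ready explanation for what you'd see. Rpn4 normally has a half-life of a few minutes, so a proteasome burdened with canavanine-containing proteins would let it accumulate without any extra transcript. Bortezomib shows whether each strain can respond to reduced degradation, although your experiment doesn't measure Rpn4 turnover directly.

The straightforward reading holds. You could claim that transcriptional induction of RPN4 is not required for canavanine to activate the Rpn4 reporter at these doses over 5 h, and that the response is consistent with post-transcriptional control, most likely stabilization of the protein.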